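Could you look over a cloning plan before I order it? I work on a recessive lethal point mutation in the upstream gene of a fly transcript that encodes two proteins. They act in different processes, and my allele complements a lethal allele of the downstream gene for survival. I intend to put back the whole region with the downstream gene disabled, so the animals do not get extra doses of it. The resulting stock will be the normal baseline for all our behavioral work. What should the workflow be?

Leave both coding sequences intact, in their natural arrangement. Disabling the downstream gene assumes that your mutant chromosome still makes its protein normally. Yet a single base change can affect the stability or translation of the shared message and reduce both products, however different their functions. Your complementation result shows only that there is enough partner to survive. If the baseline flies are short of it, they may perform poorly and make impaired experimental animals look normal.

I would organize the work in this order.

1. Build the complete construct with a promoter already shown to rescue. Keep your disabled version as a tool for finding out which protein accounts for which phenotype, and insert both at the same site.
2. Collect wild type, unrescued mutants and mutants carrying each construct, all at one stage before the mutants die.
3. Measure the partner on western blots from independent collections. Calculate (partner signal / loading signal) for each sample and divide by that ratio in wild type. A deficit that survives single-gene rescue but vanishes with the complete construct means your allele affects both. Use a version that makes no partner protein for this comparison, since an inactive protein can still give a band.
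4. Look for the defects associated with losing the partner. Record every adult that emerges before setting any aside, or you will remove the evidence of partial rescue.
5. Run your actual behavioral assays against background-matched wild type.
6. Address your dosage worry directly by testing wild-type animals with zero, one and two copies, alongside matched insertion-site controls.

The evidence for this kind of depletion rests on one allele at one locus, and its mechanism is unsettled. Your allele may spare the partner. If the blots establish that, single-gene rescue is appropriate, but until then use the complete construct for your baseline.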